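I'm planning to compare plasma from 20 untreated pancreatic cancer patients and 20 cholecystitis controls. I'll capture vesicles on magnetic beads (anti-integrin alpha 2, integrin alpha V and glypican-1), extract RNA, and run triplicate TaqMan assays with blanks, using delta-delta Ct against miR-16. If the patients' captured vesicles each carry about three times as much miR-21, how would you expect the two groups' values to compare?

Your readout is the ratio of miR-21 to miR-16 in whatever stays on the beads. Capturing more vesicles from a patient raises both RNAs and cancels out, so the comparison depends mainly on whether miR-16 per captured vesicle is similar in the two groups.

That deserves a thought, because miR-16 is a conventional reference with no guarantee of stability in vesicles. However, it would have to be about threefold higher in patients to erase your effect. Even a 1.5-fold rise would leave a twofold difference, and nothing here points to a disease-linked shift large enough to cancel it. Variation between individuals is more likely to widen the spread. With a rough standard deviation of one cycle in delta Ct, 20 subjects per group gives a standard error of about 0.3 cycles on the difference, against an expected shift of 1.6.

Blood cells could also contribute miR-16. Haemolysis releases plenty, but much of it is protein-bound or in red cell vesicles that your antibodies do not target, so washing should remove most of it. Platelet vesicles can carry your target integrins and may be captured, but your threefold premise already describes the captured population as a whole. Provided both groups' plasma is prepared alike, neither source is likely to overturn the comparison. A look at haemolysis and raw miR-16 Ct values will help you spot odd samples.

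I would expect the patients' delta Ct (miR-21 minus miR-16) to average about 1.6 cycles lower than the controls'. That gives a delta-delta Ct near −1.6 and a relative miR-21 level of about 3, with controls set to 1, assuming both assays amplify efficiently and read well clear of the blanks. The groups should differ clearly on average, with some overlap between individuals.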